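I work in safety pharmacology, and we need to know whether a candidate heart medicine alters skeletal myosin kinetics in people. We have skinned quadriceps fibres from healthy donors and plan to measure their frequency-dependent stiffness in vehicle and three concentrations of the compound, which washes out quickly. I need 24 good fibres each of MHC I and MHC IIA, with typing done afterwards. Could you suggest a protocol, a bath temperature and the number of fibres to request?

Human MHC I and IIA fibres can both sustain about three minutes of maximal activation at 37°C when their ends are fixed, their first activation is cool and length changes are tiny. Expect to exclude around 5%. Budgeting for the fast fibres' reputed heat fragility would waste tissue, and an effect measured cold may differ from that in the body. Work at 37°C and keep all the precautions.

Fix each end with dye-marked glutaraldehyde, leaving 1–2 mm between them, and fasten new T-clips over the dyed regions. Put 5 mM ATP, 15 mM creatine phosphate, creatine kinase and 1 mM dithiothreitol in your solutions. Adjust sarcomeres to 2.65 µm, give one maximal activation at 15°C, then relax and readjust.

Take 1–2 minutes to reach 37°C in relaxing solution. Zero the force again and move through low-EGTA pre-activating solution. Collect plateau tensions in your four solutions in random order, then repeat that order without relaxing. On this second pass, sweep 3–200 Hz at 0.05% of fibre length for about 40 seconds per solution.

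Fit each complex modulus to Y(ω) = A(iω/α)^k − Biω/(2πb + iω) + Ciω/(2πc + iω). Here ω is angular frequency, α is 1/s, A and k capture structural viscoelasticity, and B and C are cross-bridge magnitudes. Compare the force-production rate 2πb and detachment rate 2πc across doses. Drop fibres with poor fits or a tension fall above 10% over a sweep.

Assuming 35% are MHC I, test 24/(0.95 × 0.35), or 73 fibres. Allowing 12% exclusions makes that 78. Add spares for dissection, and update the share from your gels.

The evidence is slim and does not cover your compound, so compare early tension losses by type and dose. If exclusions run well above 12%, review fixation and handling before cooling. Run a separate pilot if drug equilibration lengthens activation, or if you add shortening tests, MHC IIX fibres or patient tissue.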